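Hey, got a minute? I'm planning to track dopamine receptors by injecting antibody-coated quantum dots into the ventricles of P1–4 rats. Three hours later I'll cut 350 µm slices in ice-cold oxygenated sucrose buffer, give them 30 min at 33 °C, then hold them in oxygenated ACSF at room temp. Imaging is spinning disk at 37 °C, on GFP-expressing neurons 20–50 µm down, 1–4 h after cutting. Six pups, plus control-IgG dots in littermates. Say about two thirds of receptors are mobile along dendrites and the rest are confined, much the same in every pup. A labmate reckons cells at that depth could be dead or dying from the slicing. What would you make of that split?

If that split turned out wrong despite clean IgG controls, slice damage would be a fair suspect, since IgG tests sticking and every pup gets the same cut. But to explain the confined third, dying cells would have to supply a large share of your tracks. The worst damage is usually in roughly the outer 10–20 µm, and neonatal neurons are small and tolerate cutting and hypoxia well, especially with cold sucrose and recovery. You're also choosing GFP-filled cells: ruptured ones lose soluble GFP, and injured dendrites bead visibly. Stick to smooth, continuous dendrites and check that the split is similar at 20 and 50 µm. I'd expect it to be.

The other thing IgG can't reveal is internalisation of labelled receptors during the hours after injection. That could contribute some confined tracks, but ordinary synaptic and scaffold trapping readily gives a fraction this size, so I'd just avoid calling every confined dot synaptic.

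I'd take your result as real receptor behaviour on living neurons, with about two thirds of labelled receptors diffusing along dendrites and a third confined over your recording window. Slicing damage is unlikely to explain it in tissue this young, so go ahead at that depth.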